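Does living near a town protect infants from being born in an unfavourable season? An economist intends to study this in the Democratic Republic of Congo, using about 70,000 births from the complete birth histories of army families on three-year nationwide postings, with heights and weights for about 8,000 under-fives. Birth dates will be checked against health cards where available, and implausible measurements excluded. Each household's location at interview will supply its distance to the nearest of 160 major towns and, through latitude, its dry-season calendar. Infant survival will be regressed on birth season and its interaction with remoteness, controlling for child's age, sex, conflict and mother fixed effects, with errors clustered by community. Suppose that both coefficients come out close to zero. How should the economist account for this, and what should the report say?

An infant experiences the rains, food supply, malaria and access to clinics of the place where it spends gestation and its first year. The analysis instead assigns it the place where its mother is eventually interviewed. For settled families these usually coincide, but these families move nationwide every three years. At interview they will have been at their posting for roughly eighteen months on average, while complete birth histories reach back a decade or more. Most births, including many of the measured under-fives, therefore occurred elsewhere.

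This corrupts both exposures. A child born at a remote garrison may be coded as living near a town. Because the country straddles the equator, a child born in the southern dry season may also be given a northern calendar in which that month is wet. Such errors pull both coefficients towards zero, and with most births affected, they could erase substantial effects. Health cards confirm dates without correcting the assigned location, and mother fixed effects cannot recover where each sibling was born.

Army pay and medical care might also genuinely buffer these infants, but this design cannot distinguish that from misclassification.

The economist should treat the near-zero coefficients as what mismeasured exposure would produce whether or not towns protect infants. The report should say that the question remains unanswered, and claim neither that season is harmless nor that proximity is irrelevant. Season and remoteness should be reassigned from posting histories for each pregnancy and infancy. Failing that, the analysis should be restricted to children conceived at the current posting, accepting much lower precision and few sibling comparisons, or repeated in long-settled families.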